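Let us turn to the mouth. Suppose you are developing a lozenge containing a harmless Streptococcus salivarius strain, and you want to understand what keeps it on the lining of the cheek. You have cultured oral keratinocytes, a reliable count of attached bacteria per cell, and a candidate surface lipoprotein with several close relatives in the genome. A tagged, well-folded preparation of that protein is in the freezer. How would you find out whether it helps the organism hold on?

You might add it to the cultures, expecting it to fill the receptors and keep bacteria off. But remember where this protein normally lives. If it can settle back onto a bacterium while holding a keratinocyte, you have supplied a bridge. Your count now reflects bridging minus competition, and it can climb tenfold or more. Extra protein may only build extra bridges.

So begin with the reagent. Measure its binding by flow cytometry, once on keratinocytes and once on whole bacteria, each with an antibody-only control. If it ignores the bacteria, use it as it is.

If it binds both, find the ligand-binding domain in a predicted structure and express that by itself. With a lipoprotein, try losing the N-terminal region first. Taking off just the signal peptide may leave the problem intact.

Next comes the step that matters most. Show that your fragment still binds keratinocytes and gives only background on bacteria. If it fails either test, redraw its ends.

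Then run three treatments together: fragment, full-length protein and an irrelevant protein. Give each an hour with the bacteria and cells, at 0.1 to 10 micrograms per milliliter, and more if the fragment has not reached saturation. Divide bacteria per cell by the control figure and call that R. Percent inhibition is 100 times the quantity one minus R.

Do you suspect a receptor? Add a soluble mimic, such as heparin for heparan sulfate. Both ordinary attachment and the extra attachment should decline.

Full-length R above one, with fragment R below one, supports bridging and a role in adhesion. Those relatives might share the sites, so delete and complement the gene if you can. If a validated, saturating fragment does nothing, other adhesins may be enough, and you should change cell lines. We do not know how common bridging is across species, which is why you measure binding in your own strain.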